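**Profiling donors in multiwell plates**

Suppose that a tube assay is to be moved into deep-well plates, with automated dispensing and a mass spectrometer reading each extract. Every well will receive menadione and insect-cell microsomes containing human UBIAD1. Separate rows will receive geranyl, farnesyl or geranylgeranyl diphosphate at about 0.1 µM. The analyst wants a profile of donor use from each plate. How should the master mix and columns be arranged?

Leave magnesium out of the master mix, and dispense 0, 0.1, 1, 10 and 30 mM MgCl₂ across the columns. A uniform supplement skews the profile, because in these microsomes it depresses geranylgeranyl transfer while enhancing geranyl and farnesyl transfer. Zero is thus the starting choice for the longest donor.

Findings vary among laboratories, and purified, yeast-expressed enzyme with 10 µM geranylgeranyl diphosphate benefits from magnesium and a lower pH. Run your own plate at both pH 7.0 and 8.5, then assign each row the supplement that its curve supports.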